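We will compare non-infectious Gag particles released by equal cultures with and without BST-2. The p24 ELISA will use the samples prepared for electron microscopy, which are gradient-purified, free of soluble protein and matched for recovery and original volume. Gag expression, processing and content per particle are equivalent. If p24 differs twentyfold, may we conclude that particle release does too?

An antigen total can overstate particles, but only if antigen is also present in another form. In clarified medium, free p24 may dominate the restricted sample, probably because it isn't tethered, so a twentyfold effect can read as fivefold. That finding varies between labs, and anyone assaying medium should check it and regard their ratio as a probable floor.

These samples contain no soluble protein, so the second source is absent. With recovery and Gag per particle matched, p24 follows particle number. I support the conclusion. Run the ELISA as proposed and report the twentyfold difference as the effect on release.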